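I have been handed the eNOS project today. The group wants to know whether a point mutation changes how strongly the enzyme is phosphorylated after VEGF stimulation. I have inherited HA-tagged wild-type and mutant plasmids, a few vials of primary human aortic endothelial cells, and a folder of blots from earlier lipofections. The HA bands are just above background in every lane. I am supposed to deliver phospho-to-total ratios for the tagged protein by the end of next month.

My normal move would be to load in more plasmid and leave it overnight, but the gain would be erratic and I could kill the cells. Nor can I divide one near-background band by another and trust the ratio. The likely obstacle is that the cells sense cytosolic DNA through cGAS–STING, and TBK1 and IKKε then drive an interferon response that holds expression down. I need to quiet those kinases for a day with MRT67307, which should buy about four- to fivefold more protein.

On day 0, I will seed 200,000 cells per well in six-well plates, aiming for 80–90% confluence. Complete medium is fine for the transfection.

On day 1, I need just 500 ng DNA per well, from 2.5 µg per million cells. It goes into 250 µL Opti-MEM with 1 µL P3000. I combine that with 3.75 µL Lipofectamine 3000 in another 250 µL and wait 10 minutes. I add inhibitor to give 5 µM in the final volume, then the complexes straight away. Four hours later, or earlier if the cells look unhappy, I rinse. **The fresh medium must have 5 µM MRT67307 too.** Forgetting that would waste the experiment. I won't add BX795 on top, since the combination lowers endothelial expression.

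On day 2, at 24 hours, I wash the drug away. On day 3, at 48 hours, I stimulate with VEGF, lyse, pull down HA, and blot for phosphorylated and total protein.

First, though, I should pilot this donor with zero to 5 µM inhibitor at 500 ng and 1 µg, keeping the lowest doses that give measurable bands from healthy cells. I will also count reporter-positive cells and check eNOS localization.

Recovery after washout is assumed more than demonstrated, which matters for a signaling readout. Empty-vector wells will get matching DNA and drug, and I will check that their endogenous eNOS answers VEGF as it does in untreated cells before I compare the mutant with wild type.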